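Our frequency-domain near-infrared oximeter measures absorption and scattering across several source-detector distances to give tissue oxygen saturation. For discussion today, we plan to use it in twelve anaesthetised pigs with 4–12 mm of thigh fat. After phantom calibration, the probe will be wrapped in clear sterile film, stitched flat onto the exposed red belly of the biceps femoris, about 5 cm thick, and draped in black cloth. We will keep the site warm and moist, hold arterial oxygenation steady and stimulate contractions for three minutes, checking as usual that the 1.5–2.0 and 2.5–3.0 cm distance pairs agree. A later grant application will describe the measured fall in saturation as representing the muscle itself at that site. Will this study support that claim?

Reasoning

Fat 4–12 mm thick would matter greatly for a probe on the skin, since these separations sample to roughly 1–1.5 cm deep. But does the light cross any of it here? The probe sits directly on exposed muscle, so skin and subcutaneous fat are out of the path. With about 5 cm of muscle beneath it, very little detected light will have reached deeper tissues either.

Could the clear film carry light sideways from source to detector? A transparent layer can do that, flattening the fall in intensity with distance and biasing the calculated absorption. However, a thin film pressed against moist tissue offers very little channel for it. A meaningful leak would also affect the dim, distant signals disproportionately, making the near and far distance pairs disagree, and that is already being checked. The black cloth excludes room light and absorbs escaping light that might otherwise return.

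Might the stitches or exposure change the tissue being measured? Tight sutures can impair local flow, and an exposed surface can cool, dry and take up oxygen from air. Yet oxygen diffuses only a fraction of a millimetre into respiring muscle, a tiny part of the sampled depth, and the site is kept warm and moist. The stitches need only hold the probe flat, so they can sit outside the light path without constricting the tissue. I would not rely on matching saturations to exclude an altered surface layer, since the two pairs sample overlapping volumes and could share a bias. My assurance comes from the anatomy, with living muscle directly against the probe and filling the sampled depth.

Could stimulation change the reading for some other reason? Contraction alters fibre geometry and scattering, but this instrument measures scattering along with absorption. Steady arterial oxygenation removes systemic desaturation as a cause. Myoglobin contributes alongside haemoglobin, yet both lie within the muscle, so their combined signal suits a claim about tissue saturation at that site.

Yes, I am confident that the study can support describing the fall as belonging to the muscle itself. The thigh fat lies outside the light path and cannot dilute the response, whatever its thickness in each pig. Go ahead as planned.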